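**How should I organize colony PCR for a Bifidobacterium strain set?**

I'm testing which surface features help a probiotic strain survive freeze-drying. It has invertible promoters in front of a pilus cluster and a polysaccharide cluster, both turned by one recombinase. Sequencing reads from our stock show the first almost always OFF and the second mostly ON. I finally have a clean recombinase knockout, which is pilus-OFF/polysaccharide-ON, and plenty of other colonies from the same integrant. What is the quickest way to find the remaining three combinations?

**Best answer:** Those colonies will probably match the one you have. A knockout stops each switch where it stood, and yours came from a lopsided population through a single ancestor. Even with independent clones, finding a 1% combination takes about 300 picks for 95% confidence, from n = ln(0.05)/ln(1 − p).

Let your existing knockout switch again for a while. Express the recombinase from a plasmid that replicates in your strain without integrating, and grow under selection. Supplying the enzyme this way can erase the natural preference. Compare orientation PCRs with the knockout and wild type, and extend growth or adjust expression until both directions are plentiful at both sites.

Next, passage several cultures without antibiotic, patch for sensitive colonies, and type those. Around 30 should catch a combination present at 10%. Keep several independent isolates of each, and confirm that the plasmid and recombinase gene are gone and that orientations stay fixed.

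Support for this comes from a single Bacteroides system, so let your own PCRs guide you. Use allelic exchange if curing fails or a combination never turns up.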